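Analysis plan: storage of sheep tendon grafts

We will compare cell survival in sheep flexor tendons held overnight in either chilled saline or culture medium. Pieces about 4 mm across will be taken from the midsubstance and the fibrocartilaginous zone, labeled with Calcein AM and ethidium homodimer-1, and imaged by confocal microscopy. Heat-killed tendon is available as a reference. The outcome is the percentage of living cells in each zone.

Storage conditions will be compared only after freshly dissected tendon from each zone reads above roughly 85% viable. Dense collagenous tissue can leave live cells without calcein signal, even in small pieces, while ethidium still marks dead nuclei. In the disc's outer annulus, this makes tissue that is about 90% alive read a few percent. Killed tendon cannot expose the fault, because it should lack green anyway.

If fresh tendon passes, we will stain directly. Otherwise, we will pretreat samples and controls with 1 mg/mL Collagenase P in serum-free, high-glucose DMEM for 1 hour at 37°C. Staining will use 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1 for another hour at 37°C in darkness.

Viability will be 100 × green/(green + red), from at least three fields per piece, with imaging settings fixed on both controls.

This pretreatment rests on limited bovine disc work, so we will confirm that digested fresh tendon passes and killed tendon stays near zero. We will also compare red counts in digested and undigested killed pieces, since losing dead cells would inflate survival.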